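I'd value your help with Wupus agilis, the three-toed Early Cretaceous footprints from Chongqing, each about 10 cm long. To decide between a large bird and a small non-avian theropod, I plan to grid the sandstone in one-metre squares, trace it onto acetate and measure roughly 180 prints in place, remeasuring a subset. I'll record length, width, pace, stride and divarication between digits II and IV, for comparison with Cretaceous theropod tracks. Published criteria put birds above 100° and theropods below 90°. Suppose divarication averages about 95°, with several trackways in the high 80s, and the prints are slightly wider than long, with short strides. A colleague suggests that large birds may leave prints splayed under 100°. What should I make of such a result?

Let's stand where the animal stood. Its foot lands on wet sand, the toes spread under load, and they draw together as it lifts. The next step meets firmer or softer ground. We are measuring that changing posture, and it can shift divarication by roughly ten degrees or more within a trackway. That spans the whole gap between the published cutoffs. Measuring 180 prints sharpens our mean, but cannot remove a substrate effect they share.

Now we give the animal a 10 cm foot. If it is a bird, it is about heron-sized, whereas the familiar widely splayed bird tracks largely come from small shorebird-like animals. Large waders carry their weight differently and can leave angles below 100°. We need a shift of only five to fifteen degrees to explain our values, so your colleague's objection is large enough to matter. Trackways in the high 80s need not belong to non-avian theropods, or to a second kind of animal.

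What else does the walker leave us? Prints wider than long lean towards a bird, although that ratio partly restates the splay. Short strides fit a wader foraging, although a slow theropod also takes short steps.

We should therefore treat 95° as undiagnostic and the cutoffs as unreliable at this size, with the overall pattern tentatively favouring a large wading bird. To strengthen that reading, we should add similarly sized modern and fossil bird tracks to the theropod comparison, then compare trackway means for splay, middle-toe projection and stride relative to foot length together.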